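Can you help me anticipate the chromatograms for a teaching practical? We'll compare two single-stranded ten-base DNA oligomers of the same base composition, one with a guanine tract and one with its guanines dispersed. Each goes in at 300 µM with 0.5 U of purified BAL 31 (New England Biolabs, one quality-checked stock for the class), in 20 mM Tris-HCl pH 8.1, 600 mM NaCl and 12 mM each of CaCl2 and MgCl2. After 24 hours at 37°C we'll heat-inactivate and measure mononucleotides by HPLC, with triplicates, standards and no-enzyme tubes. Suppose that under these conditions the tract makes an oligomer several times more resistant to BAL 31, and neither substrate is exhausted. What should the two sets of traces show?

Assuming UV detection, the traces respond to the bases in both released mononucleotides and surviving oligomers. The bases absorb differently, but your matched compositions and standards take care of that, while the no-enzyme tubes reveal any free nucleotide already present. If the tract had no effect, the two digests would give similar mononucleotide peaks.

A contaminating activity in the enzyme stock could alter those peaks, and no-enzyme tubes would miss it. However, another nuclease would have to rival BAL 31 to erase a severalfold difference, and a phosphatase would have to convert much of the product into nucleosides. Neither is likely in a purified, quality-checked preparation, and sharing one stock removes batch differences between tubes.

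At this strand concentration and salt level, the guanine tract may also form intermolecular quadruplexes. That could well be why it resists digestion, but you have specified resistance under these conditions, so it leaves the prediction intact. It only means that students cannot infer the mechanism from these traces.

The dispersed-guanine digest should show larger mononucleotide peaks and less remaining oligomer. The tract digest should show mononucleotides at the same retention times but with a severalfold smaller total area, probably with dGMP especially reduced, and more intact or partly shortened oligomer, which typically elutes later on ion-pairing or anion-exchange columns. The gap may narrow somewhat if the faster digest is well advanced. Both digests should retain some substrate, and both no-enzyme controls should show oligomer with essentially no mononucleotides.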